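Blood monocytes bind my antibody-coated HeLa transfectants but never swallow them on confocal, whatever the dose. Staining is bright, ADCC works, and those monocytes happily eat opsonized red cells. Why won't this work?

Most likely your HeLa cells are too big for monocytes to swallow. A rounded HeLa is about 15 to 20 µm across, larger than the monocyte itself, and wider still when spread, while a red cell is small and deformable. ADCC needs only contact, whereas phagocytosis means enclosing the target. Your controls show that opsonization and the monocytes' Fc receptors work, so more antibody won't help.

These are the causes I'd consider, in order:

1. The target is too large or firmly attached. Lift the HeLa with EDTA and offer them as single cells in low-attachment plates. Better still, use macrophages grown from your monocytes for 6 to 7 days in 50 ng/mL M-CSF, which are larger and much better at engulfing tumor cells.

2. CD47 is inhibiting uptake. HeLa express it, and if your red cells are from sheep, they don't test that brake in the same way. Add a blocking anti-CD47 F(ab')2 or a SIRPα blocker at about 10 µg/mL. Intact anti-CD47 can opsonize by itself, so include a blocker-only control.

3. The monocytes are nibbling instead. This is trogocytosis, a common outcome with large targets. Label the HeLa membrane and cytoplasm in different colors, and look for small membrane puncta inside monocytes next to intact targets.

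To separate these in one experiment, compare monocytes and macrophages from one donor against suspended HeLa, with and without CD47 blockade. Use about two effectors per target for 2 to 4 hours at 37°C, with an isotype control, and add rituximab-coated primary B cells as a small nucleated positive control. If monocytes eat those but only macrophages eat HeLa, size is the likely limit. Rescue by blockade implicates CD47. Take z-stacks, since a monocyte wrapped against a target can mislead in one plane.

If you must use monocytes, express the antigen in activated primary CD4+ T cells, which are smaller than they are. Jurkat or Raji are easier to work with, but even a suspension line such as CEM can give no uptake, probably because it is still too large. Results with lines vary between labs, so run yours beside primary cells before trusting a negative. If you only need to show that the antibody drives phagocytosis, antigen-coated 1 µm fluorescent beads are the easiest fallback, though they won't tell you whether whole cells get eaten.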